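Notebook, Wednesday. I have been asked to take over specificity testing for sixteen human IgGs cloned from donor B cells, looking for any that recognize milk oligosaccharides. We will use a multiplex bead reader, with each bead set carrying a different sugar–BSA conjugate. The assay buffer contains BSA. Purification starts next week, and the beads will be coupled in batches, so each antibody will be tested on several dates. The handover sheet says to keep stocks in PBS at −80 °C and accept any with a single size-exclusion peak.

Several test dates would mean repeatedly freezing each stock in bare PBS. That worries me most, because damaged IgG can bind particular conjugates and pass for a specific antibody while its size-exclusion peak stays normal. The change is in the antibody, so I cannot expect beads to spare me. The evidence is slim and comes from slides, however, so I will check it on our reader.

I will keep the Protein A elution brief, neutralize at once, and use preparative size exclusion where yield allows. An IgG against a known protein will go through all the same handling.

Next I will read concentrations and reserve an unfrozen portion of each, to run on the first beads available. Absorbance has to come before the additive.

Then comes the step that matters most. Before the first freeze, I will add 10 µL of 10% BSA to every 90 µL of antibody, giving 1% BSA, and multiply the recorded concentration by 0.9. BSA is already in our assay buffer. Anything destined for labeling or chromatography will get 0.2 M trehalose instead, from one part 1 M stock plus four parts antibody. Neither is known to undo earlier damage. I will snap-freeze 20 µL portions, hold them at −80 °C, and thaw a new one in water for each run.

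I also need to learn which beads report damage. I will split some unprotected control IgG, leave one part fresh, freeze and thaw another repeatedly, and give a third five minutes at pH 2.5 before neutralizing it. Beads that gain signal become my quality check in every run. Dinitrophenylated BSA is worth including.

I will trust binding across related sugars more than binding that follows charge, requires one linker or shows up in the control. Antibodies that recognize only the warning beads get shelved, at some risk of losing a real one. Important cases get repurified by size exclusion or expressed again, and every hit needs an independent assay.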